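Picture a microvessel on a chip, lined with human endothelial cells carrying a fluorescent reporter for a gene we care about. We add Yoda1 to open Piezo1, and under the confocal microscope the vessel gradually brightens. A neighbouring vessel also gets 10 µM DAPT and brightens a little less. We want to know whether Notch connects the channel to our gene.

Now, there are two ways to get that dimmer vessel. DAPT blocks Notch cleavage, but it can also turn down Yoda1-evoked calcium entry, perhaps by a third. Your reporter looks the same either way. We don't know the mechanism, and that rough size rests on little evidence, so it may not hold under flow.

You therefore image calcium in sister chips, with the same flow, doses and timing. Choose an indicator that you can separate from the reporter. Integrate the signal above baseline for a fixed period, including the sustained part, and subtract what you get without Yoda1. One minus the ratio of the inhibitor area to the vehicle area tells you how much input went missing.

Then interrupt the pathway somewhere else. Inhibit ADAM10 with 5 µM GI254023X, and confirm that Notch1 cleavage falls while calcium holds. Is the vessel still dimmer? Then you have evidence for the pathway, which a calcium-sparing NOTCH1 knockdown can tie to Notch1. Does it brighten fully? Then suspect that DAPT simply gave you a weaker stimulus.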